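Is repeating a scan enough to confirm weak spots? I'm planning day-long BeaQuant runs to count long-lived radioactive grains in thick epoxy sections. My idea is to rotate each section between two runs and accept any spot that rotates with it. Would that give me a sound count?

No. Air pockets in thick epoxy produce weak hotspots, and they rotate with your section. Polish it under about 100 µm and they almost all stop registering.

Before accepting doubtful spots, plot their fractional counts over 25 equal time bins, early hours included. Pockets tend to climb for hours and then flatten, grains stay steady, and dust dwindles. Use that same run's confirmed grains (some faint), visible pockets away from grains, and an intact blank as references. Discard a climber as a likely pocket only if the reference pockets climb while the grains and blank are flat.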